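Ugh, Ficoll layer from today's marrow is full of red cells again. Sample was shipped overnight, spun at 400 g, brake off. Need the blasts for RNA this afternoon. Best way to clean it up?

I'd do a short ammonium chloride lysis on the harvested layer. It takes about 25 minutes with washes, and blasts tolerate it well.

1. Dilute the cells in at least three volumes of PBS and spin at 400 g for 10 minutes to remove the Ficoll.
2. Loosen the pellet, add 5 mL ACK buffer and leave it for 3 to 5 minutes at room temperature.
3. Top up to 50 mL with cold PBS and spin at 300 g for 5 minutes.
4. Repeat once if the pellet is still frankly red. A pink tinge is fine for RNA.
5. Wash once, count, check viability and save a little for a cytospin or flow.
6. Lyse straight away in RLT with beta-mercaptoethanol, using 350 µL for under five million cells or 600 µL for up to ten million, or in 1 mL TRIzol. Homogenize, then extract with a DNase step or freeze at minus 80°C.

If the color survives two rounds, you probably have nucleated erythroid precursors, which resist lysis. CD235a depletion beads will remove them, and are worth using for RNA-seq because of all the globin RNA. Overnight marrow also leaves granulocytes in the layer, so if the blast percentage is low, enrich with beads against a marker the leukemia is known to express. With very few cells, skip the cleanup and go straight into TRIzol, since each wash costs yield.

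The recurring problem is most likely sample age, as stored cells change density and separate poorly. Cold reagents and overloading make it worse. Next time, have the marrow shipped at ambient temperature, filter it at 70 to 100 µm, and dilute it with two or three volumes of PBS containing 2 mM EDTA. Spin for 30 to 40 minutes with the sample, Ficoll and centrifuge all near 20°C. Use the same cleanup for samples you'll compare, because handling shifts expression.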